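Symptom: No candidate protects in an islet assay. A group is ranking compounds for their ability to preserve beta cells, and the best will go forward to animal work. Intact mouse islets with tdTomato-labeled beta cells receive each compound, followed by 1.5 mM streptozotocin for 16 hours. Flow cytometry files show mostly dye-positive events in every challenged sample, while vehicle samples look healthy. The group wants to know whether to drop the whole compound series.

Likely cause: The challenge is probably destroying the entire islet. Uptake through GLUT2 suggests that only beta cells should die, but the selective range in culture is narrow. About 1 mM depletes beta cells, whereas 1.5 mM kills nearly all cells of every type. Whether the others die directly or through islet collapse is unknown. Failure here does not show that a compound would fail against selective beta-cell injury.

Remedy: Find the selective dose, then screen again.

1. Let islets recover for 24–48 hours. Assign 70–100 each to vehicle and to 0.5, 1.0 and 1.5 mM streptozotocin, dissolved just before the 16-hour exposure.
2. Add a 1.5 mM condition with 10 micromolar olaparib, present from three hours beforehand. This PARP inhibitor should prevent death, showing that the assay can detect protection and that handling is not to blame.
3. Image the islets for disintegration.
4. Trypsinize them and combine them with their supernatant to retain shed cells. Add counting beads and a viability dye that outshines beta-cell autofluorescence.
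5. Gate out debris and tally living beta cells, living non-beta cells and dead cells. Do not type the dead, because tdTomato disappears as cells die.
6. Convert the tallies to percentages of all cells, including the dead. Relative survival is a type's treated living percentage divided by its vehicle living percentage. This requires similar recovery, so check the beads.
7. Select a dose that lowers beta-cell survival but leaves non-beta survival near one. Step down if both drop.
8. Retest the compounds at that dose and rank them by restored beta-cell survival, reporting non-beta survival alongside.

Limits: These concentrations come from a single laboratory's work with male C57BL/6 islets in 11 mM glucose and 10% serum. Your titration takes precedence, and it will not set doses for animals, human islets, dispersed cells or brief exposures.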